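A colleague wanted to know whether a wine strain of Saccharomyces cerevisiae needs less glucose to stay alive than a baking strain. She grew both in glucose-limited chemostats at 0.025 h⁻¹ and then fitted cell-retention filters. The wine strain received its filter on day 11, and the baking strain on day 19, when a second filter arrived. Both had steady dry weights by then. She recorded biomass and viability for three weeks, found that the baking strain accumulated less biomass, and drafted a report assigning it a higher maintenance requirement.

The report cannot yet attribute the difference to strain, because the baking strain also spent eight more days in the chemostat. Steady dry weight does not make the cultures equivalent. The five-volume-change rule describes medium washout, and cells may adapt differently to scarcer glucose even when too few generations have passed for mutants to take over.

In recombinant Komagataella phaffii at this dilution rate, running about a week beyond day 12 can nearly double maintenance and lower viability and biomass yield. That evidence is narrow and the mechanism is unknown, so it justifies a precaution here but supplies no correction factor. She should proceed as follows.

1. Multiply dilution rate by elapsed hours. Her runs had 6.6 and 11.4 volume changes and should be reported separately, with the longer phase flagged as a possible cause of poorer performance.

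2. Repeat the comparison in replicate with a common minimum and maximum duration. About seven volume changes, with steady state confirmed, is a provisional choice. Count backward from filter availability and inoculate later if necessary.

3. Fit each biomass curve using qS = μ/YXS + mS + qP/YPS. Here qS and qP are glucose uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields. Include measured death, because the filter retains dead cells.

4. Predict each curve from slow chemostats of that strain. Regress qS − qP/YPS against μ in moving windows of three dilution rates, and use the range where the parameters stabilize. With negligible production and death, viable biomass approaches perfusion rate times feed glucose concentration divided by mS. If it falls short, examine chemostat duration, filter leakage and feed errors.

5. To learn how much delay these yeasts tolerate, replicate each at two or more durations.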